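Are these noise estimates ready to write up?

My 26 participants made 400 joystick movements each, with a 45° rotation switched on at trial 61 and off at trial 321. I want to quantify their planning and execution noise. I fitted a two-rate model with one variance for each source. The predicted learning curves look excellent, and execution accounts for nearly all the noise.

Not yet. Constant variances can exaggerate execution noise at planning's expense while reproducing learning curves beautifully. Refit with fast planning variance s² + κ²x_f², where x_f is the fast state, leaving slow variance at s². In your Kalman filter, approximate x_f² by its squared predicted mean plus its variance.

This scaling isn't settled, so try execution variance σ² + λ²(previous error)² as a rival. AIC may be close. Track lag-one autocovariance of residuals from the noise-free trajectory over 21-trial windows, alongside each model's simulations. An early rise favors persistent planning noise, while a dip favors execution noise being corrected.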